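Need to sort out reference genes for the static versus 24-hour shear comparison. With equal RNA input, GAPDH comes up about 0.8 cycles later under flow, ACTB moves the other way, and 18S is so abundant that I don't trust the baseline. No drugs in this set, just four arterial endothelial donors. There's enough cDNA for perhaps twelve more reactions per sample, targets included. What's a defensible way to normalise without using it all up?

I'd normalise to the geometric mean of two validated reference genes and drop your current three. GAPDH and ACTB may both respond to shear, and averaging them in the hope that they cancel is hard to defend.

Try RPLP0, TBP, HPRT1 and B2M as candidates, ideally narrowing them down first with public endothelial shear RNA-seq, which costs no sample. Check efficiency (90 to 110%) and melt curves on spare endothelial cDNA.

Then run your best three in duplicate on all eight samples. That takes six reactions each and leaves six for three targets. Keep each donor's pair on the same plate. Look for a mean flow shift below about 0.3 cycles with no consistent direction, and keep the best two, or all three if they pass. If they all shift together, suspect RNA quantification or reverse transcription before rejecting them.

You can probably stretch the cDNA too. A fourfold dilution costs two cycles, which is fine if your weakest gene currently comes up before about 28, and going from 20 to 10 µL reactions halves consumption.

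If the candidates fail, retry 18S on a 1:1,000 dilution, which should fix the baseline and uses almost nothing. Either way, do the statistics on donor-paired ΔCt values, and include KLF2 if you still need to confirm the shear response.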